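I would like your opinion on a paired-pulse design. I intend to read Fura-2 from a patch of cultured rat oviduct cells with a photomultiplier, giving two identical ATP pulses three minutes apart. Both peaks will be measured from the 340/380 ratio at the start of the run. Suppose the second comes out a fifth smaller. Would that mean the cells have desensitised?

It might, but a sinking baseline would also shrink the later peak. In imaging of these cells, the two signals can decline unequally and shift the ratio, so check your photometer too. Run the whole protocol without ATP, and view it with and without background subtraction. If appreciable drift survives, first try fitting D(t) = a·exp(−bt) before the first pulse only. Apply R(t)·D(0)/D(t) to your ratio R only if the same window predicts the entire ATP-free run. Argue for desensitisation once the deficit persists against a flat or successfully corrected baseline.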